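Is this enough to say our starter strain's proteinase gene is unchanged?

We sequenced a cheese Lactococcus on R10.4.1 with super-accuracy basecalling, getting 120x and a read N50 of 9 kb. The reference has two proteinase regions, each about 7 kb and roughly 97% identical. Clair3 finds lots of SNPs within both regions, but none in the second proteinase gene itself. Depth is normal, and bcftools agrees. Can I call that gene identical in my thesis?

Not yet. You have long, similar regions with dense variation, which is where reads can get assigned to the wrong copy. The resulting blend of bases can make both callers overlook a SNP while correctly reporting its neighbours. Depth need not change, because reads move in both directions.

Open both regions in IGV and compare their base counts with a single-copy gene. Be suspicious of positions with two well-supported bases, especially if one matches the other region.

The strongest test is to keep only reads running well into unique DNA, ideally at both ends, and make a separate consensus for each region. Count these reads, because a 9 kb N50 does not mean that most cross your entire 7 kb. A de novo assembly spanning both regions also works. Positions that stay mixed raise the possibility of another copy or multiple starter strains.

Try Medaka too, with your basecaller's model. It can recover such SNPs, but how reliably is unknown, so compare it with those consensuses.

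Until then, write "no variants were called, but this copy's sequence is unresolved."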